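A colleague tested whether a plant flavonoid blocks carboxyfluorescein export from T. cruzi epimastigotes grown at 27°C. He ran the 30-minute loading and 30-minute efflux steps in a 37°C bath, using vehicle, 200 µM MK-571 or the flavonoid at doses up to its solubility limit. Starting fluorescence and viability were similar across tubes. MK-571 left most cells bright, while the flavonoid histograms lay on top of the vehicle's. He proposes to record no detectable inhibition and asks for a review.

A hasty review would dismiss this as a false negative and send him back to repeat a sound experiment. That worry applies when epimastigotes are assayed at their 27°C growth temperature. Control cells then probably export dye slowly, and a real inhibitor may barely separate from them. His cells were only grown at 27°C. Loading and efflux both took place at 37°C, and the strong MK-571 response shows that blocked export was visible in this run.

He should finish the analysis in the normal way. He can place the gate at the vehicle's 95th percentile, subtract the vehicle's positive percentage from each treatment, and divide each treated median by the vehicle median. A net percentage near zero and a ratio near one mean no detectable inhibition. He has already titrated as far as solubility allows and checked loading and viability.

I agree with his entry. It should state the doses, strain, dye and assay temperature, since the conclusion applies to those conditions.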